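From a faint band on a gel, I'd have decided that caspase-8 hardly cuts the cell-death protein gasdermin E and must leave the work to another enzyme. But the standard buffer is nearly neutral. At the mild acidity found in some stressed cells it cuts markedly better, for reasons unknown.

I'd have misjudged flies too. Certain strains die young in film-covered wells changed once a week, probably because of condensation, and it looks like inherited rapid ageing. Both tests treat everyone alike while sitting much nearer to what some contestants need.

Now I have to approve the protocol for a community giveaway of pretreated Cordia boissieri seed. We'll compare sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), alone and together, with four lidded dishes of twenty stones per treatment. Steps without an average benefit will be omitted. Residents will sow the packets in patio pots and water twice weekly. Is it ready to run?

The lidded dish is my buffer or sealed well, and the patio is where performance counts. The analogy can't tell me who gets cheated, but for this tree there is limited direct evidence. GA alone shines in dishes and is about as poor as untreated seed outdoors, while all three steps together do well. Perhaps GA washes away unless the stone is opened, and IBA encourages mold only when constantly wet. Our omission rule could hand people packets that mostly fail.

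It needs a pot stage before any step is cut. I'll include untreated seed, the three singles, acid plus GA, and the full combination, about 70 seeds each, watered as residents would and followed for at least two months. If packets must go out sooner, I'll use 95% acid for 120 minutes, neutralize, wash and dry, soak in 100 mg/L GA for 24 hours, dry again and dust with 3% IBA, keeping small comparison groups.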